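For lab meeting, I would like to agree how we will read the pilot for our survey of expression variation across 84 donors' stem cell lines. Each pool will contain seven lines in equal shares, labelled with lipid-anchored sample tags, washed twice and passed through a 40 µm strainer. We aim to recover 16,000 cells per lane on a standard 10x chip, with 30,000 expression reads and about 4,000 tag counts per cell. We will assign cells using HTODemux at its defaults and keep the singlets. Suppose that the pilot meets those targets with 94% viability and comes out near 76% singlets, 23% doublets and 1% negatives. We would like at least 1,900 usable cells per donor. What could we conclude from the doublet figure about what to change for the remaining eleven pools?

My first thought is that 23% doublets means overloading, so I should check what loading predicts. At roughly 0.8% per thousand recovered cells, a standard chip gives 16 × 0.8% = 12.8%. With seven equal donors, only 12.8% × 6/7 ≈ 11% would carry two different tags. The pilot figure would be about double that.

The excess matters, because 16,000 × 0.76/7 ≈ 1,737 cells per donor misses the target. Yet loading less would not rescue it. Even if doublets fell proportionally, recovering 12,000 would give 23% × 12/16 ≈ 17% doublets and only 12,000 × 0.82/7 ≈ 1,406 per donor.

Could clumps explain it? Straining can pass pairs, but incompletely dissociated cells would share one tag and look like singlets. Sticking after pooling remains possible. Extensive death or weak labelling fits poorly with 94% viability, 4,000 tag counts and 1% negatives.

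Could the calls be wrong? HTODemux thresholds each tag at the 99th percentile of its fitted background and calls any two positives a doublet. A true singlet has six chances to cross a wrong threshold, giving roughly 1 − 0.99⁶ ≈ 6% false doublets if backgrounds are independent and well fitted. Lipid tag transfer could add more. Good counts therefore don't rule out miscalling.

Fortunately, the donors differ genetically, so the expression reads can independently show which droplets contain two people's cells.

I would conclude that the figure alone justifies no change to loading or washing. Before running the other pools, I would demultiplex the pilot by genotype and compare calls. I expect, with moderate confidence, that many supposed doublets will contain one donor, in which case changing the assignment would yield about 16,000 × (1 − 0.128 − 0.01)/7 ≈ 1,970 cells each, narrowly enough on average. Only if genotypes confirm the excess would I change the cell handling.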